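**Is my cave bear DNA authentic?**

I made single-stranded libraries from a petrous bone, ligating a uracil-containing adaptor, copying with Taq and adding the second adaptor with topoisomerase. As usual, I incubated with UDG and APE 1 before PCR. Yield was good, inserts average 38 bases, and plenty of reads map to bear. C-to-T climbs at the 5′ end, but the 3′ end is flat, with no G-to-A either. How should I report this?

Suspect the preparation before you doubt the bone. Missing G-to-A is normal for single-stranded libraries, but you should see C-to-T at both ends.

The enzymes that destroy your adaptor dimers also cut deaminated bear DNA. Your Taq copy is still incomplete at that point, because the second adaptor sits on the original strand until fill-in copies it. This can abolish the 3′ rise without disturbing yield, length or mapping. The survival of the 5′ rise is unexplained, and the evidence is sparse, so test it by remaking one library from the same extract.

Buy a short first adaptor, 5′-phosphorylated and HPLC-purified, whose uracil near the 5′ end is swapped for dSpacer, a stable abasic mimic. Ligate, copy, add the second adaptor and purify as before, but **add no UDG or APE 1**. Start the PCR with five minutes at 72°C before denaturing, using a uracil-tolerant polymerase.

A blank will check dimer suppression without APE 1, and dilutions will reveal where it weakens at low input. If shallow sequencing now shows both rises, report that profile.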